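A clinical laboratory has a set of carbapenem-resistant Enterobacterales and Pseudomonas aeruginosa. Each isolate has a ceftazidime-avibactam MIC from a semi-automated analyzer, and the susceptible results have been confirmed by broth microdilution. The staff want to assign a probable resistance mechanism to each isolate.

Test every isolate for NDM, VIM and IMP by PCR or lateral flow. These metallo-β-lactamases escape avibactam, but they need zinc to destroy ceftazidime. An MIC therefore reflects both enzyme and medium. Limited evidence suggests that standard media supply too little zinc for some producers to show resistance, so both methods can agree on susceptibility. Since the fraction missed varies between collections, class B stays possible in any species until tested. A broken gene also yields a susceptible carrier, so check for EDTA-inhibited carbapenemase activity before attributing a mismatch to zinc.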